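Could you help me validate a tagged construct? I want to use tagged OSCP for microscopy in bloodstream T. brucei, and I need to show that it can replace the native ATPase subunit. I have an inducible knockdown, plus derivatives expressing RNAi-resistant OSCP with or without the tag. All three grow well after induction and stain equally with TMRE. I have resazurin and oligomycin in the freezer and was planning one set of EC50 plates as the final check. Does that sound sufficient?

Make carboxyatractyloside your test drug. Your unrescued line already looks healthy, which reflects the enzyme's spare capacity. Oligomycin will probably separate it from uninduced cells by only about twofold, leaving little room to recognize incomplete rescue. Restricting ATP delivery through the ADP/ATP carrier can widen that gap to tenfold or more.

Evidence is limited, so first try both drugs on your unrescued and parental lines, comparing shifts with replicate scatter. Check that you can dissolve and afford millimolar carboxyatractyloside.

Then induce all lines for about four days and verify depletion. Plate each beside its uninduced partner across ten threefold-spaced doses, with separate drug-free controls. Read resazurin and divide the uninduced EC50 by the induced EC50. Good rescue should bring this ratio into the parental range, with absolute EC50 values resembling those of the untagged add-back. Persistent sensitization suggests incomplete rescue.

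Do not convert ratios into percentages of functional enzyme. Confirm with blue native immunoblots, a carrier blot, and ATP-driven safranin O polarization in permeabilized cells.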